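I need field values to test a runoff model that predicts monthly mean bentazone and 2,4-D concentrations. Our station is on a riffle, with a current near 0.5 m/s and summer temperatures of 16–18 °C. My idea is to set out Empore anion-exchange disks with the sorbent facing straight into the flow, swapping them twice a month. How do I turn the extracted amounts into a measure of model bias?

Your disks may start coming apart about seven days into each exposure, leaving little you can reliably process. You could then mistake sampler failure for model error. That timing is approximate and thinly supported, so check it with extras in the riffle. Meanwhile, limit uncovered disks to detection surveys of one to four days.

Place a 0.2 µm polyethersulfone membrane in front of each disk, and calibrate this unit in spiked river water, renewing before 10% is stripped. For both herbicides, estimate k from M(t) = M∞(1 − exp(−kt)). Take the mass-versus-time gradient as far as ln(2)/k and divide by the measured mean concentration to obtain Rs.

Budget for more visits, too. Even behind a membrane, a compound can get halfway to equilibrium by day six, and overlong exposures would make a correct model seem to overpredict. Swap at the shorter half-time unless later points leave the gradient essentially unchanged.

Using intact replicates, compute M/(Rs × t), weight by days deployed to get monthly means, and subtract those from the predictions to estimate bias.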